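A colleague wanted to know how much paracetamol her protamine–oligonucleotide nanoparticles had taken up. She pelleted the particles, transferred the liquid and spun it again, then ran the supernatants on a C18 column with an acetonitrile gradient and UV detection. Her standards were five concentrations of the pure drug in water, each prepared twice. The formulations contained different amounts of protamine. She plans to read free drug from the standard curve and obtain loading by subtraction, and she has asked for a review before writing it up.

Her calibration is appropriate, and she can go ahead.

There is a similar experiment in which standards in water can mislead. When the cargo is an acidic peptide, some of it can remain in a reversed-phase system and emerge in the following injection, especially if little protamine is present. Pure standards then lose material that protamine-containing supernatants do not, and loading comes out too low. The remedy there is to add the same protamine concentration to standards and separated supernatants.

Her cargo, however, is paracetamol. It is a small molecule, uncharged in the usual acidic or neutral mobile phases, and it elutes readily from C18. It does not need protamine to pass through the system, so there is no reason to add any to her vials.

She should finish in the ordinary way:

1. Confirm that the drug peak is separated from protamine, oligonucleotide and the solvent front, and that the routine blanks are clean.
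2. Fit peak area against concentration for the ten standards, and inspect the residuals for curvature.
3. Convert each supernatant area to a concentration. Dilute and rerun any sample above the highest standard, and correct for that dilution.
4. Work out the total applied concentration from the amount of drug added and the final formulation volume.
5. Calculate loading (%) as 100 × (1 − supernatant concentration / total applied concentration).
6. Report the mean and spread across independently prepared batches of each formulation.

Her write-up should state that loading was obtained by difference, which counts all drug missing from the liquid as associated with the particles. The differing protamine contents do not call for separate curves, and her existing standards will serve for the whole series.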